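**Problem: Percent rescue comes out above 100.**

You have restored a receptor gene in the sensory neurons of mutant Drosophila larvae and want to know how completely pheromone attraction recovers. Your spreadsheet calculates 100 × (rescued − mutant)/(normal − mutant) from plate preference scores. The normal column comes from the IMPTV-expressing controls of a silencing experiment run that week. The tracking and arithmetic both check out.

**Possible cause:** Your reference may be too low. Inactive tetanus toxin can partly impair attraction, placing larvae between non-expressing and silenced animals. This shrinks the denominator and inflates rescue.

**Remedy:** Measure normal attraction in larvae expressing neither toxin, such as those carrying UAS-TNT and the driver's empty landing site. Run them with the mutant, rescued and IMPTV groups at one dose in matched backgrounds, then recalculate. Estimate the non-expressing minus IMPTV difference with a confidence interval, since impairment is not universal. No standard correction exists, so withhold claims of complete rescue until then.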